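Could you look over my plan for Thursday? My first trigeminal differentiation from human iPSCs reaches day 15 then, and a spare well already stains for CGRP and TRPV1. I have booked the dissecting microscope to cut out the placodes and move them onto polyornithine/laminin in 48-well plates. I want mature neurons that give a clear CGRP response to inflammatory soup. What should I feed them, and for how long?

Cancel the microscope booking and carry everything in the dish forward. The flat cells between your placodes probably provide a signal that keeps the neurons peptidergic. Once cut away from them, placodes turn CGRP off and RUNX1 up. Your early stain cannot predict the outcome, since both fates begin with CGRP and TRPV1.

On Thursday, treat the entire culture with Accutase, watching the digestion, and ease it into a single-cell suspension. Count every cell type and plate 200,000 cells/cm², which means 190,000 if your wells are 0.95 cm². Switch your coating to Matrigel, and feed with medium containing 2 µM forskolin, N2, B27 without vitamin A, 20 ng/mL BDNF and 0.2 mM ascorbic acid. You should see less cell death with Matrigel plus forskolin.

Wait until day 55 or later, then stain for CGRP alongside a neuronal marker. Compare 24-hour soup and vehicle supernatants by ELISA, with identical forskolin in both, and look for a severalfold rise. This approach has not been widely replicated, so confirm that response before you scale up.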